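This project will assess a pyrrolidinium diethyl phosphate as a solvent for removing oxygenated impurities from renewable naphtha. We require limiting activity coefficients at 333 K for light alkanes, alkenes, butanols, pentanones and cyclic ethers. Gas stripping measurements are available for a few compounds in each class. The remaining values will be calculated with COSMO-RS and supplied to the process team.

We will assign computational levels by solute family, because extra expense does not ensure accuracy. Hydrocarbons will provisionally use the cheapest, BP-SVP-AM1, which should be closest despite underestimating. We anticipate deeper underestimation from BP-TZVP and roughly tenfold overestimation of alkanes from BP-TZVPD-FINE. Alcohols, ketones and ethers will provisionally use FINE.

Because this pattern is not consistent across laboratories, all three levels will be checked against our measurements on the ion-pair basis. The lowest root mean square of ln(predicted/measured) will decide each assignment, and the mean will be reported as residual bias.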